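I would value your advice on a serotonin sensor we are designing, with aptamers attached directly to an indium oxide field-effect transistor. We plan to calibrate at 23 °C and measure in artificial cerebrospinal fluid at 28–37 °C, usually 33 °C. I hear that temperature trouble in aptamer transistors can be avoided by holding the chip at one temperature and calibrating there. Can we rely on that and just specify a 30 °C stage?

It is where I would start, but it has to prove itself on your chip, and I would not choose the setpoint in advance.

Without temperature control, cortisol aptamers in hydrogels on organic electrochemical transistors can respond in buffer with one sign when cool and the opposite sign when warm. In between, an aptamer can fall silent although it still binds in solution. The baseline gives no warning, and re-zeroing does not restore the response. Your target, attachment and transistor all differ, so you might see nothing of the kind. But if you do have a silent range, a stage set blindly could hold you right inside it.

Here is how to decide.

1. Using one chip in your artificial cerebrospinal fluid, measure a blank, mid-range serotonin and near-saturating serotonin in triplicate at 23, 28, 33 and 37 °C. Add your proposed 30 °C. Use fresh solutions, as serotonin oxidizes.
2. Include a nonbinding strand at every temperature, and subtract its change from the aptamer's.
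3. Compare the direction and magnitude of what remains. Agreement at the high dose alone is insufficient, since a shift in affinity shows mainly at the middle dose.
4. Where the responses differ, fit a full dose-response curve at each temperature that gives a signal. If the aptamer is silent, widen the search down to 18 °C, and check it by titration calorimetry before writing it off as a nonbinder.
5. Choose a setpoint with a clear response of either sign. Calibrate there, let samples reach that temperature, and see whether independently prepared standards read correctly across the stage's normal fluctuations.

If sign and size are steady at both doses throughout, use one calibration and skip the stage. Otherwise, keep the aptamer, prototype with an adjustable stage, and commit to a setpoint once those standards read correctly.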